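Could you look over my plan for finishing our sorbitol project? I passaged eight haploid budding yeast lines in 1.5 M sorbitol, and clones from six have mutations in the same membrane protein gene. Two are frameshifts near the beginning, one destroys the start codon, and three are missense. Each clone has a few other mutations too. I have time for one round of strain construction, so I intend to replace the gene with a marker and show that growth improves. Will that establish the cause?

Spend that round putting the observed nucleotide changes into your ancestor. Take the start loss, a frameshift and a missense allele, and leave the rest of the locus intact. If you need a marker, give the wild-type control the same insertion.

Your plan assumes that these mutations leave nothing working. They might, but even an early disruption can leave some activity. Removing the gene could then make cells grow worse in sorbitol, and you would abandon the right candidate.

Spot tenfold dilutions of the ancestor, reconstructions and evolved clones on your exact sorbitol medium and on unstressed medium. Include a deletion if you can borrow one. Don't substitute another osmotic stress or a pathway reporter, because a deletion can agree with your alleles there and still do the opposite under selection.

A reconstruction that matches its evolved clone shows that the allele is sufficient. Call it equivalent to a deletion only if those also match on sorbitol. Finally, backcross to check that tolerance follows the mutation, and to find other contributors if a reconstruction falls short.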